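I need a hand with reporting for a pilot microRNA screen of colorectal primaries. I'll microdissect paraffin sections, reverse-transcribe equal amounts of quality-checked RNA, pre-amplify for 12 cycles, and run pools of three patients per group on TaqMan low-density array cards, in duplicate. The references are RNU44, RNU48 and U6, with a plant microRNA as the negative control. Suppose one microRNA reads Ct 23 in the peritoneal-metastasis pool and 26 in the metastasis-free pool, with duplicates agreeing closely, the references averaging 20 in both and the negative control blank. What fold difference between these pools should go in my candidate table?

Array cards use tiny reaction wells, about 1 µL, so scarce targets can give erratic readings, and pre-amplification can favour some assays over others. Neither is a serious concern for this result. Cts of 23 and 26 are comfortably within the usual working range after pre-amplification, your duplicates agree, and the negative control is blank. The chemistry is the same as in individual TaqMan assays, and any consistent bias for this microRNA applies to both pools and cancels in the ratio. Technical variation of a few tenths of a cycle would not explain a three-cycle gap.

The ΔCt is 23 − 20 = 3 for the peritoneal-metastasis pool and 26 − 20 = 6 for the metastasis-free pool. That gives a ΔΔCt of −3 and, assuming approximately twofold amplification per cycle, a ratio of 2³ = 8.

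Enter it as about eightfold higher in the peritoneal-metastasis pool (log₂ fold change +3), normalised to RNU44, RNU48 and U6, with one pool of three patients per group.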